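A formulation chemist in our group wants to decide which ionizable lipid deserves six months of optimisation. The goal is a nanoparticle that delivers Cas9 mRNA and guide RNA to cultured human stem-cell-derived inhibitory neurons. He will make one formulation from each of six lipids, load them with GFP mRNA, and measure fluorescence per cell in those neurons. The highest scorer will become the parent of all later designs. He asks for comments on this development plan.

Each score in this screen will come from neurons taking up a reporter mRNA and making fluorescent protein. The project's success will be measured differently, by edits in the neurons that survive receiving Cas9 mRNA and guide. In cultured human stem-cell-derived neurons these measures can run in opposite directions, to the point that a formulation several times as fluorescent edits less than half as efficiently.

The particles may treat the two cargoes differently. It is also possible that uneven uptake, or death among the most heavily dosed cells, separates the readouts. Neither account is proven, and we don't know how often the order flips. He needn't resolve that, but he should measure editing before choosing a parent, because six months spent refining one lipid will never show that a rejected one was better.

The GFP experiment can stay, to establish delivery and reveal obvious toxicity. All six lipids, however modest their signal, should then advance to a round with the intended cargo.

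For that round, he should encapsulate Cas9 mRNA with one shared, chemically modified guide, in equal parts by mass. Every formulation gets three wells and the same total RNA, with 125 ng in 100 µL for each 20,000 cells being a suitable condition.

He should then sequence the target from all wells on a common day and log survival alongside. Two weeks after dosing works for this comparison. At four days, insertions and deletions are still building up, so the values would fall short of the final ones.

Before purchasing lipid at scale, he should remake the particles and check that the front-runner holds in a new differentiation. Any later move to other cells, another editor or animals will need its own comparison.

I recommend approving the six months for whichever lipid reproducibly edits best with acceptable survival, regardless of its fluorescence rank.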